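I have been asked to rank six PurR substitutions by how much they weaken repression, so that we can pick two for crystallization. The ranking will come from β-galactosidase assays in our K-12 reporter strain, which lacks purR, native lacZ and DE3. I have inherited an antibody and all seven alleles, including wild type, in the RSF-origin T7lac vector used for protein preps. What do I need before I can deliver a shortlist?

I should transform these plasmids as they are and try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Even without T7 polymerase, high-copy T7lac constructs can supply adjustable amounts above the native level, so recloning could waste a week.

I'll harvest at OD600 0.6, blot equal total protein, and assay each allele at a dose that matches its abundance to wild type, alongside empty vector. Otherwise I might shortlist a mutant merely for being scarce. Success with PurR isn't guaranteed, so I'll subclone if the bands are absent or ignore IPTG.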